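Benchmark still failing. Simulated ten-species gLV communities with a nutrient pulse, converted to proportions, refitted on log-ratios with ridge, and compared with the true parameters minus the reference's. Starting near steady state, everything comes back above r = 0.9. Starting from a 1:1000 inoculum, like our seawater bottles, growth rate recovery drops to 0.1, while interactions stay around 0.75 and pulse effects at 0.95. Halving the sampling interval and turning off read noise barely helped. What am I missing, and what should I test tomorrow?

The likeliest missing piece is total biomass. Fitting proportions assumes a constant total, which holds near steady state but fails during 1,000-fold growth. Although the total multiplies only the interactions, growth rates tend to suffer most and pulse effects least, possibly because the intercept absorbs the error.

1. Divide the totals by their overall mean and compute the variance for each starting condition. Near or above 1 is a rough warning sign.
2. Refit the same runs with true absolute abundances as predictors. Restored recovery confirms the cause.
3. If it stays poor, standardise the predictors, leave the intercept unpenalised and sweep the ridge penalty. With proportions, which sum to one, growth rates are also confounded with a constant shift in each interaction row.
4. Try 1:10 and 1:100 inocula, then totals with 10 to 20% noise, to find the tolerances.

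For the bottles, collect flow cytometry counts at every time point. Without totals, don't interpret the intercepts as growth rates, though relative interactions and pulse effects may remain useful.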